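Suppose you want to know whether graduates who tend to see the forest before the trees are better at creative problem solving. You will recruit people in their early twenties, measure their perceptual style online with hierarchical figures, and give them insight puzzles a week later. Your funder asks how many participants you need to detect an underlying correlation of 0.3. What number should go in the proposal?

A power calculator will tell you about 85, for 80% power at a two-sided 5% level. But that assumes you measure style perfectly. The correlation you can expect to observe is the underlying one multiplied by the square root of the product of the two measures' reliabilities.

So which reliability goes in? You are claiming that style endures, so use the retest correlation of the exact score. In young adults over a week, that is around 0.4 for blocked Navon reaction-time bias and around 0.7 for single-match Kimchi-Palmer reaction-time bias. Uncorrected split-halves point the opposite way, though we are less sure of that gap. Trust them and you could throw out the better predictor. And yes, retest can exceed split-half. An uncorrected split-half describes half of an already short task, and even the length-corrected figure is imprecise.

Now do the arithmetic, pretending for a moment that the puzzles are perfect. With Navon, 0.3 × √0.4 is about 0.19. With matching, 0.3 × √0.7 is about 0.25. The sample you need is approximately (2.8 / atanh r)² + 3, which gives roughly 215 people against 120. If we assume a puzzle reliability of 0.8, those become roughly 270 and 155.

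To get the matching score, shuffle 32 trials where just one option matches the reference among 32 where people choose freely between a local and a global match. Flash the reference for 250 ms, leave 250 ms blank, then show both options until they answer. From the single-match trials, take median correct local time minus median correct global time.

Tell the funder which bias you mean, because people who look global on matching need not look global on Navon. Then propose the matching task, and budget for 160 complete participants.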